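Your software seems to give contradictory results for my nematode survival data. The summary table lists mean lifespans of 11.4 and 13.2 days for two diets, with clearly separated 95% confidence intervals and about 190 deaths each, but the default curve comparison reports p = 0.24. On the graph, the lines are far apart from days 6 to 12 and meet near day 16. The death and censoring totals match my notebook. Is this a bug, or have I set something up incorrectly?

This is unlikely to be a bug or a setup error, as both results fit the curves you describe. The default comparison is most likely a logrank test, which you can confirm in the output. It is most sensitive when one group has a consistently lower risk of death. Your longer-lived group has a lower risk early, then a higher one as the curves come together, and those contributions partly cancel. Your p = 0.24 therefore doesn't show that the difference is small. Mean lifespan reflects the area under each curve, so it retains the 1.8 days gained.

For this pattern, I'd use the Gehan-Breslow-Wilcoxon test, which emphasises early deaths. Also compare restricted mean survival time up to a day that both groups' follow-up covers, and report the difference with its confidence interval. If that isn't among your options, export the data to the survRM2 package in R.

Show the curves and keep the logrank result in your report, noting that you chose the additional analyses after seeing the data. The finding is fewer early deaths, with no evident extension of maximum lifespan. If these are C. elegans at 25°C, that is a plausible effect of changing the bacterial diet.

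Before writing it up, check that the gap appears across plates and independent trials, since one or two bad plates can produce this shape. For your next run on these diets, specify the Wilcoxon test and the restricted mean's cutoff day in advance.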